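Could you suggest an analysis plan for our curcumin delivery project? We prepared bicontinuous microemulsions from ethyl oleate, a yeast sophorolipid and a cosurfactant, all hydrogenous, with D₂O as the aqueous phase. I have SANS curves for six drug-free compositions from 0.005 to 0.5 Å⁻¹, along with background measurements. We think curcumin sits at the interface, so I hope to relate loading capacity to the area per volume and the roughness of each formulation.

Your signal comes from the oil–D₂O boundary, probably plus a hydrated sugar layer whose extra scattering makes standard fits understate roughness t and overstate area. Subtract your measured background, fit I = Kq⁻⁴exp(−q²t²), and check that q⁴exp(q²t²)I plateaus beyond the peak. Then compare S/V = πφ(1−φ)K/∫q²I dq with roughly 14φ(1−φ)/d, where d is the Teubner–Strey period and φ is oil's fraction of the oil-plus-water volume. A large excess suggests inflation. If there is a plateau, report both values as apparent. If a shoulder persists, withhold them and relate loading to d.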